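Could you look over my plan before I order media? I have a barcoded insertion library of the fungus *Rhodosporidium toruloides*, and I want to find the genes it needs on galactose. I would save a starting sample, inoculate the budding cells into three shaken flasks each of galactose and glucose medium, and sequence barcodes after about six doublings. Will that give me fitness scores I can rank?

Rejecting your flasks just because this is a fungus would be a mistake. Poor replication is a real problem in the filamentous species *Trichoderma atroviride*, where scores against the starting pool correlate at only about 0.1 between liquid mycelial cultures, versus about 0.6 for new conidia from agar. Your organism, however, grows as a budding yeast, and liquid culture suits pooled yeast screens. Score galactose against both the starting sample and glucose, check replicate agreement as you normally would, and go ahead with the six flasks.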